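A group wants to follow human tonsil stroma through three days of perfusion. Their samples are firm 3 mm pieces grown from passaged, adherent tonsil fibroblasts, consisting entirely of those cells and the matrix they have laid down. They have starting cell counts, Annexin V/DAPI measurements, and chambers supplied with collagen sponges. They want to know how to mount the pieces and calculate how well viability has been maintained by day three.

Start from where a cell can be at harvest. If T cells are in the tissue and M are in the medium, retention is R = T / (T + M). Staining the dissociated tissue gives a viable fraction V = L / T, where L counts cells negative for both Annexin V and DAPI. The share of all recovered cells that are both alive and in place is therefore L / (T + M) = R × V.

It follows that V alone describes the culture well only when R is close to one. Intact tonsil and lymph node break that condition when perfused between collagen sponges. Their lymphocytes wash out, probably because they are loosely anchored, and viability falls too. Such tissue should be embedded in 0.5% agarose.

These pieces, however, consist entirely of adherent fibroblasts attached to their own matrix. They contain no lymphocytes to wash out, so M should be small and R × V reduces to approximately V. The ordinary sponge mount is appropriate.

1. Record the starting viability, V₀, for matched pieces from each batch.
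2. Sandwich the culture pieces between collagen sponges and secure them in the chamber.
3. Add the usual fibroblast medium and perfuse for three days at the chamber's standard settings.
4. Dissociate half the pieces exactly as for the starting sample, count the cells, and stain them to obtain V₃.
5. Count the cells in the spent medium and calculate R as a routine check, scaling the tissue count to include every piece.
6. Section the remaining pieces to inspect their centers.
7. Report V₃ / V₀ for each batch.

Dividing by V₀ accounts for batches that began in different condition. A ratio near one means that viability has been maintained, and the group can obtain it with the sponges they already have.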